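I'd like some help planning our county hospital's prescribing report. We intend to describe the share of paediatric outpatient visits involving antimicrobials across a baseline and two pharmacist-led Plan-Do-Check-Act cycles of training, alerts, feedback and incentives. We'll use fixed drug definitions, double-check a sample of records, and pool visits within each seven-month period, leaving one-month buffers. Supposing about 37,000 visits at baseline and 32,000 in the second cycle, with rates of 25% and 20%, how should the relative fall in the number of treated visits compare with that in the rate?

The number of treated visits is the total number of visits multiplied by the prescribing rate, so it responds to changes in both. At baseline, 25% of 37,000 gives 9,250 treated visits. In the second cycle, 20% of 32,000 gives 6,400. The difference is 2,850 visits, or about 31%. The rate falls by five percentage points, which is 20% in relative terms, while attendance falls by about 13.5%. These changes combine multiplicatively: 0.80 times 0.865 is about 0.69.

One concern is that prescribing may already have been declining. With period midpoints about 16 months apart, a background fall of roughly four percentage points a year would explain the whole change, and a gentler trend would explain part of it. Pooled rates cannot distinguish these possibilities. That would matter for a claim that the programme caused the fall, but it does not alter a description of what happened.

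The periods also cover different calendar months, so respiratory infection seasons could affect both attendance and case mix. This could plausibly shift the rate by a few points and deserves a sentence in the report. It likewise affects the explanation for the figures without changing their relationship. Because the periods are equally long and the drug definitions are fixed, the counts can be compared directly.

The number of treated visits should therefore fall proportionally more than the rate, by about 31% against 20%, because there were also fewer visits overall. At the baseline rate, 32,000 visits would have included 8,000 treated visits, so 1,250 of the reduction corresponds to lower attendance and 1,600 to the lower rate. The report should lead with the change from 25% to 20%, give the counts with their denominators, and avoid describing all 2,850 as treatments prevented by the programme.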